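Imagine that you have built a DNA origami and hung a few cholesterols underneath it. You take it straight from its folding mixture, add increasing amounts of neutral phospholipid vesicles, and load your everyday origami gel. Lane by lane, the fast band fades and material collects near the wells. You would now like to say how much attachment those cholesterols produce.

Ask yourselves what else could be holding the DNA there. Everyday origami buffers contain 10 to 15 millimolar magnesium, and that ion can stick DNA to zwitterionic lipids with no anchor at all.

You might suggest competing it away with salt. But follow your sample into the well. The sodium drifts off, a whole tank of magnesium is waiting, and the sticking can return.

So we remove magnesium from four places: sample, vesicles, gel and running buffer. Wash the origami on a centrifugal filter into HEPES with 500 millimolar sodium chloride, which can keep it folded. Make the vesicles in the same solution. Repeat your titration on agarose cast and run in plain half-strength TAE, with the tank in ice water. Divide each free band's intensity by that of the lipid-free lane and subtract from one. That is your bound fraction.

This has not worked equally well for everyone, so test it. Image the washed structures, and make sure origami lacking cholesterol does not shift at your highest lipid concentration.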